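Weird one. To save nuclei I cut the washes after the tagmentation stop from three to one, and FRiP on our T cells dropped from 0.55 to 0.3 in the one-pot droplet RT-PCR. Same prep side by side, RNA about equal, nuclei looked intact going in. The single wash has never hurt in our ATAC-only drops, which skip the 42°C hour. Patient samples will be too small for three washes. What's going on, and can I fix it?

You're probably carrying active Tn5 into the droplets. An EDTA stop only pauses it, and the RT mix restores magnesium, giving it an hour at 42°C to cut chromatin exposed by lysis. Your ATAC-only drops heat up before it can do much, so the single wash never mattered there.

First try two master mix additives, which cost no nuclei: 1 µM unamplifiable decoy DNA duplex to soak up Tn5, and 0.5 µM 3′-blocked, adapter-complementary oligo to stop free adapters priming (final droplet concentrations). With only one wash the rescue may be partial, so titrate them and check that barcoding and UMIs hold up.

Make that one wash count too. Stop with 20 mM EDTA, dilute to 1.5 ml in cold wash buffer with 1% BSA and RNase inhibitor, and spin at 500 g for 5 to 10 minutes in a swinging bucket, using a low-bind tube. Leaving 10 µl removes over 99% of the free enzyme. Also try half the Tn5, since small samples leave more unused, and check that unique fragments in peaks hold up.

If your wash was already that large, try spinning once through a sucrose or iodixanol cushion. Enzyme stuck to nuclei may need loosening first with about 300 mM NaCl in the stop, so check for clumping and RNA loss.

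Compare these against three washes using donor T cells at patient-sized input. Spike a little lambda DNA into the droplet mix, because insertions in it directly report leftover activity.

If none restores FRiP, lower MgCl₂ towards 2 mM or shorten the RT to 30 minutes, both at some cost in UMIs, or keep three washes and add mouse carrier nuclei, filtering them out after sequencing.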